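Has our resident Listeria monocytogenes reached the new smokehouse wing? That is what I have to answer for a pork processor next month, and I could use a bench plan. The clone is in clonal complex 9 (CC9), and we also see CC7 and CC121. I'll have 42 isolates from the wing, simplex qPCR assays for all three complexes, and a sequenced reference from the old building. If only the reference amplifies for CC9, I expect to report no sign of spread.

That result would leave the question open. A meat-plant CC9 clone can include members without lmo1118, the assay's target, and they test negative while the reference amplifies normally. You need a positive identity for each wing isolate.

Set up duplicate 10 μL reactions containing 5 μL 2x master mix, 1 μL DNA at 5–15 ng/μL, and 0.3 μM of each primer and probe. After 2 min at 95°C, run 40 cycles of 3 s at 95°C and 30 s at 60°C.

Begin with Ct < 18 as your local cutoff. It largely prevents wrong-complex calls, which can slip through at the published Ct ≤ 25.

Run CC9 first, moving anything short of a clear positive on to CC7 and CC121. Check what remains with prs/plcA species qPCR, and sequence the unidentified isolates. Multilocus sequence typing (MLST) gives their complexes, and whole-genome MLST shows their relatedness to your reference.

Treat a genome match as evidence of spread despite a negative qPCR. Report no sign of spread only when all 42 have been positively placed outside the clone.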